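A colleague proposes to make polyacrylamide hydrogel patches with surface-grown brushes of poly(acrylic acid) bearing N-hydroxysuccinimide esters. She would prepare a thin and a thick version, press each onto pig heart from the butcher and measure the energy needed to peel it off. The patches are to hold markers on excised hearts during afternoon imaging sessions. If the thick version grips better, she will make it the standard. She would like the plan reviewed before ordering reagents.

**Review:** The plan is sound, and peel energy is the right basis for the choice.

Brush thickness calls for caution when a gel must avoid scarring in a living animal. In the mouse abdominal cavity, poly(vinyl alcohol) gels with a micrometre brush of the zwitterionic polymer PMPC develop capsules several times thicker than bare gels do, despite perfect wetting, while a nanometre brush prevents encapsulation at 40 days. For that job, one shortens the chains with free initiator and lets implantation against bare gel decide.

These patches will sit on excised hearts for a few hours. Dead tissue cannot recruit immune cells and build a capsule, regardless of which property of a coating would prompt that response in life. The only requirement is grip, and her test measures it on the very tissue she will use.

Thickness helps with that requirement. On polyacrylamide adhesives, thick brushes of this activated poly(acrylic acid) take roughly ten times more energy to peel from pig heart than thin ones. She should order the reagents, run the peel test and adopt the stronger patch.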